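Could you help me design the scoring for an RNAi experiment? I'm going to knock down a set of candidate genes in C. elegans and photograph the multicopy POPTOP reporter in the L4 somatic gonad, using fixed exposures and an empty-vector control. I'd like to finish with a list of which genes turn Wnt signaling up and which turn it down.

Base your list on POP-1 localization and cell fate as well as fluorescence. In that tissue POPTOP can get brighter under conditions that should repress it. Even mutants of the activator LIT-1 show a two- to threefold gain after warming, so your photographs alone could make an activator look like an inhibitor.

Start with a direction check, as the outcome isn't the same in every lab. Keep temperature-sensitive lit-1 and wild-type reporter strains together at 15°C for 48 hours, move both to 23°C for 24 hours, and compare animals of the same stage. Leave some of each unshifted. Should only the mutants brighten, you can't classify by intensity. Dimmer mutants make your intended reading plausible, while no response means confirming inactivation and choosing another assay.

Then normalize each knockdown's background-subtracted signal to its control. Follow up hits by imaging GFP::POP-1 in the gonad and counting seam cells in the offspring of treated mothers. Sixteen per side is normal, though this speaks only indirectly to the gonad.

List hits by their effect on fluorescence, and promote them to candidate regulators once the localization and fate evidence line up.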